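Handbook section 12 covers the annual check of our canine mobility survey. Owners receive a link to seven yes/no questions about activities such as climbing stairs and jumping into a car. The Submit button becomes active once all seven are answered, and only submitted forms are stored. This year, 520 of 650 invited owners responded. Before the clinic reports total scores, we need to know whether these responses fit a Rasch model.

1. Establish where the answers came from. Fit tests can condemn a sound scale when gaps have been filled with the likeliest response for that owner and question, because such entries lack natural scatter. Our form requires all seven answers, so nothing has been filled. The 130 nonrespondents contribute no rows.
2. Fit the Rasch model to the 520 records as they stand, using marginal maximum likelihood. A full table needs no imputation or allowance for it.
3. Run Q1 at the usual 5% level. It compares observed and expected item counts within score groups, and every observed count here comes from owners.
4. Read the result normally. If Q1 rejects, inspect the items with the largest discrepancies for ambiguous wording, overlap or a second trait, since gap filling cannot be the explanation.
5. Report item difficulties, scalability H and person separation reliability, because fit alone does not show how well the scale distinguishes dogs. Include the 80% response rate so that readers know whom the results describe.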